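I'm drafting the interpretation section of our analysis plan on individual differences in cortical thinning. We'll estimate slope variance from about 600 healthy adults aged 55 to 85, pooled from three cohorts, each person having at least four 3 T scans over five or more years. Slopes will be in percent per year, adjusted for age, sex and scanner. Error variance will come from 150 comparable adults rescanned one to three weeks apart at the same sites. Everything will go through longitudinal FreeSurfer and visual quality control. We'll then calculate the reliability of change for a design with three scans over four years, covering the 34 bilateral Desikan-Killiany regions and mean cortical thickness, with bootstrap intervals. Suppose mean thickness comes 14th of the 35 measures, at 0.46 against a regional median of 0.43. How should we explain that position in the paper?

A reliability of 0.46 means that true slope variance is about 0.85 times the error variance, while 0.43 corresponds to about 0.75. Averaging the whole cortex would therefore have improved that ratio by only 13% over a typical region. That small gain is what needs explaining, since 14th rather than 18th could easily be sampling noise.

If regional errors were independent and similar in size, averaging 34 regions would cut error variance about 34-fold. Shared thinning would survive the averaging. With true slopes correlating at, say, 0.5 between regions, about half the slope variance would remain, and the mean's reliability would exceed 0.9. Unequal region sizes would lower that only slightly. To get 0.46 in the same example, errors would have to correlate at about 0.44. This is physically plausible, because head motion, hydration, positioning and image contrast can shift thickness estimates across much of the cortex in one session.

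It would be tempting to say that people simply differ little in global thinning, or that regional differences cancel. But independent errors would cancel at least as fast, so that explanation works alone only if true slopes are almost uncorrelated across regions, which seems unlikely at these ages. The short design doesn't explain the position either. Scans at zero, two and four years divide every measure's error variance by the same factor of eight, leaving the order unchanged. Percent units scale signal and error together, and real thinning over one to three weeks is only a few hundredths of a percent, too little to inflate your error estimate. Scanner adjustment removes stable offsets, but neither it nor longitudinal processing removes fluctuations that affect a whole session.

I am fairly confident in reading this as error being shared across regions nearly as strongly as true change is. Before finalizing it, check the correlations between regional scan–rescan differences in your 150 adults, which should be clearly positive. If they are, I would write: "Change in mean thickness was about as reliable as change in a typical region (0.46 versus 0.43). This probably reflects measurement error shared across the cortex within a session, so that averaging reduces error variance little more than it reduces true slope variance."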